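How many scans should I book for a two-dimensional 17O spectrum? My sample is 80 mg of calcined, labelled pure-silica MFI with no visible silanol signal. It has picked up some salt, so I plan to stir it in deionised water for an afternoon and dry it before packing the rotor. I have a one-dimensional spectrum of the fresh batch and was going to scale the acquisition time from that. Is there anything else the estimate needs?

Most people would wash it, see that the diffraction pattern or 29Si spectrum looks the same, and scale from the old signal. Those checks do not measure oxygen isotopes, and the wash can change your enrichment. Pure-silica MFI exchanges framework oxygen with room-temperature water even when it is hydrophobic and has no detectable silanols. Ordinary water removes label from CHA, and you should expect the same of MFI, though the amount is not established. Since the scans needed go as the inverse square of the signal, any loss is costly.

You may wonder how water manages this in a hydrophobic solid. The likely explanation is that a little gets inside the crystals and breaks and re-forms silicon–oxygen bonds, and abrasion and warm drying may contribute. Your decision does not depend on that explanation being right, because you can measure the outcome directly.

1. First try skipping the wash and packing the labelled powder dry, if the salt is tolerable. Work out any cleaning procedure on unlabelled MFI.

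2. If you must wash, split a small labelled portion. Stir half in ordinary water for the full afternoon, exactly as planned, and keep half dry.

3. Dry both halves in the same way and weigh them, allowing for the salt in the unwashed half.

4. Record short-flip-angle 17O magic-angle-spinning spectra under identical conditions and compare intensities per unit mass of zeolite. A drop larger than the measurement scatter is lost label. Use this to judge whether washing the rest is worth it.

5. If you wash the main batch, regard its enrichment as unknown until you have dried it and measured it against a standard of known enrichment. Keep diffraction and silicon NMR for spotting damage.

Then multiply your original scan estimate by the square of the old signal divided by the new signal, for the same rotor filling and settings, and book that much time.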